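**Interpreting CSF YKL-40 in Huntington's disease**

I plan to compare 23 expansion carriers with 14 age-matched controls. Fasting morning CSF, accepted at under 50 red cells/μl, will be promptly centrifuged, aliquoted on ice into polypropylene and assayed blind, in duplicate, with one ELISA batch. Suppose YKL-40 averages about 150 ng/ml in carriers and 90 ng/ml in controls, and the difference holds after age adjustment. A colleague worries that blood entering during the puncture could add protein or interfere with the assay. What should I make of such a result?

The size of any blood contribution can be estimated from the red cell limit. Whole blood contains roughly 5 million red cells/μl, so fewer than 50/μl in CSF corresponds to less than about one part blood in 100,000.

Plasma YKL-40 is typically tens of ng/ml, similar to or below the CSF concentration. Even at an unusually high 1,000 ng/ml, that much blood would add only about 0.01 ng/ml, thousands of times less than the 60 ng/ml difference between your groups. Contamination matters for proteins that are vastly more concentrated in blood than in CSF, and YKL-40 is not one of them.

Assay interference is similarly implausible. The blood would add roughly 1 mg/l of plasma protein to CSF that already contains several hundred mg/l, and prompt centrifugation removes the cells before they release much of their contents. Both groups also share the same acceptance limit, handling and blinded ELISA batch.

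You can therefore take the result at face value: **CSF YKL-40 is about 60 ng/ml, or 67%, higher in these expansion carriers than in controls, and neither blood contamination nor age explains it.** Report the age-adjusted difference with its confidence interval. The elevation is consistent with increased glial, particularly astrocytic, activation in Huntington's disease.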